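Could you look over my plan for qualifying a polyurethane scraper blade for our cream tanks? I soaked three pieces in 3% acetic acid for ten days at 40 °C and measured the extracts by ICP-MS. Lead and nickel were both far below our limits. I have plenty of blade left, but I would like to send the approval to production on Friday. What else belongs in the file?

The liquid that draws the most metal from an elastomer depends on both the element and the formulation. Compared with acid, 50% ethanol, the usual dairy simulant, can release far more nickel or lead, sometimes over a hundred times more lead. Your wide margin therefore cannot clear the blade for cream.

Postpone approval and soak fresh pieces in 50% ethanol, with blanks, matching the time, temperature and area per volume. Keep your acid data, since acid usually releases more zinc and aluminium. Compare each element's higher result with its limit.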